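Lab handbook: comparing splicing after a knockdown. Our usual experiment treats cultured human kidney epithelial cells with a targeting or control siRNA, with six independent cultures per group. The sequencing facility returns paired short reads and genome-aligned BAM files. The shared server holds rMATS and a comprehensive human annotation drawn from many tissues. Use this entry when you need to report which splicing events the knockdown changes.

1. **Prepare a second annotation.** Retain isoforms supported in either control or knockdown cells. rMATS derives candidates from the annotation, so unexpressed isoforms can substantially increase significant calls, both true and false. Additions in silent genes with no overlapping reads should matter little. Prune lightly, because omitting real isoforms loses real events.

2. **Run both annotations on the same BAM files.** Annotation also influences mapping, and realigning now would confuse the two effects.

3. **Match events by coordinates.** Allow the two paths to exchange labels. Flag calls found only with the comprehensive file, but do not delete them, since many may be genuine.

4. **Verify each path of every significant event.** This is the essential step. A P value measures evidence that counts changed, so even P < 0.001 can accompany a structure your cells lack, probably through reads shared with expressed isoforms. Look for each whole path in long reads or independent evidence from this cell type. Otherwise, require split reads across every defining junction. For a cassette exon, inspect the skipping junction and both inclusion junctions individually, because their sum can mask a zero. Pool the groups so that a form appearing only after knockdown survives.

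5. **Report the unsupported fraction.** For each annotation, calculate unsupported significant calls divided by all significant calls. Repeat with several minimum read counts to show how much the answer depends on that choice. Expect a higher fraction with the comprehensive file, and measure its size yourself.

6. **Consider a second tool.** EventPointer BAM builds its graph mainly from alignments and tends to be less sensitive to surplus isoforms. The ability to detect novel junctions does not by itself protect a tool.

7. **Confirm important events by RT-PCR.** The evidence behind this procedure comes from synthetic genes, and the checks have not been validated as a filter.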